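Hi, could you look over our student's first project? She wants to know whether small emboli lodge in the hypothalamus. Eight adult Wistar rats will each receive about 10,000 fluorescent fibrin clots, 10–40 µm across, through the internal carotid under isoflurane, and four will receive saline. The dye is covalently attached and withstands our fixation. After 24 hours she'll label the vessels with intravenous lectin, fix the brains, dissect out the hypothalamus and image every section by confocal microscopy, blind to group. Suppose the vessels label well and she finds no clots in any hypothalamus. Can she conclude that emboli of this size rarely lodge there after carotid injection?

I'll start with whether she could simply miss the clots. Objects of 10–40 µm are easily resolved by confocal microscopy, the dye survives fixation, and she images every section blind, with good lectin labelling confirming that the vessels are visible. Numbers seem adequate too. Even if only 1% of the injected clots went to the hypothalamus, that would be about 100 per rat, so eight empty specimens would hardly be sampling bad luck. Failed injections are possible, although failure in all eight is less likely.

Her conclusion also needs a clot that lodges to remain there for 24 hours, and I see no basis for assuming that. These are tiny pieces of fibrin in a living animal with intact fibrinolysis. Endothelium releases tissue plasminogen activator, fibrin promotes plasminogen activation on its own surface, and a clot this small has little material to digest. It could block an arteriole, dissolve or fragment over minutes to hours, and wash away. Covalent attachment keeps the dye on the protein, but the labelled degradation products would leave with the blood. The reopened vessel would then label perfectly well with lectin.

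So the hypothalamus could trap many emboli and clear them efficiently, giving exactly the same images as if none had lodged. Saline controls cannot distinguish those histories. Even finding clots elsewhere in the brain at 24 hours would only confirm delivery, because clearance could differ between regions.

The informative change is to add a group killed within minutes of injection, using the same clots, and to keep the rest of those brains to verify delivery. An empty hypothalamus at that point, alongside plentiful clots elsewhere in the carotid territory, would support her interpretation.

As designed, the risk of mistaking clearance for failure to lodge is too high. She could conclude only that no labelled clots remained detectable in the hypothalamus at 24 hours, so I would include the early group before she starts.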